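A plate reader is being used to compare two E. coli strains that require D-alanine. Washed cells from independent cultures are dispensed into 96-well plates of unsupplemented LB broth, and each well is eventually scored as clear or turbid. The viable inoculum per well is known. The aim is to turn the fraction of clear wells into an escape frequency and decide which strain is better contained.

A well turns turbid only if it receives an escapee that survives in that broth. Let f be the escape frequency, n the viable cells per well, and s the probability that an escapee establishes growth. Successful founders follow a Poisson distribution, so the clear fraction is P = exp(−nfs), giving

−ln(P)/n = fs.

The assay therefore measures fs, and the strain ratio is f₁s₁/(f₂s₂). If thin-walled escapees burst in LB, s is small and may differ between strains. Extra wells cannot separate s from f.

It follows that we should raise s. Run the same cultures in parallel in broth containing, at final concentration, 37.5 g/L brain-heart infusion, 100 g/L sucrose and 5 mM magnesium sulfate. Determine n on supplemented versions of each medium. Wait until no further wells turn, and confirm positives by subculture in the same selective broth.

Report both estimates and strain ratios with confidence intervals, judging containment by each strain's higher frequency. This adapts an agar method whose osmotic explanation is likely but unproven, so let the paired broths establish the difference.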